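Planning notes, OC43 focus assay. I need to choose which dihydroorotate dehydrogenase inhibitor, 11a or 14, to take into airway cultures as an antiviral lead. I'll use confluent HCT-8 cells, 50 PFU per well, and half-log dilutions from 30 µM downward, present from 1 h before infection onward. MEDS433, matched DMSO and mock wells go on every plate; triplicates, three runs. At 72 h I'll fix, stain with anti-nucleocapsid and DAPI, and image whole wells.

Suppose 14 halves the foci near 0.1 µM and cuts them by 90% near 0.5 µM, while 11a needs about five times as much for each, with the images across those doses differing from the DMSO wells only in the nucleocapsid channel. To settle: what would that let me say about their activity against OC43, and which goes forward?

A focus is counted when a patch of attached cells contains enough nucleocapsid to stain. Fewer foci could therefore reflect less viral replication, fewer cells able to support it, or interference with detection.

Host toxicity is the main alternative, since these compounds restrict the cells' own pyrimidine supply. If killing accounted for a 90% loss of foci, 72 hours of exposure should leave gaps in the monolayer, fewer nuclei, or condensed and fragmented ones. Whole-well DAPI images would show that, yet they match DMSO at the effective doses. Slowed proliferation is subtler, but the cells start confluent and end at comparable density, so a shortage of host cells cannot explain the result. DAPI does not exclude metabolic changes, although nucleotide depletion in surviving cells is the intended antiviral mechanism.

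Optical interference is also unlikely. Free compound is largely removed during fixation and washing, and residue from roughly micromolar or lower doses would have to suppress the antibody signal enough to erase whole foci. Inactive compounds should instead leave counts near those of the matched DMSO wells.

The result would support both compounds inhibiting OC43 infection in HCT-8 cells at concentrations without evident cell loss. Compound 14 is about five times as potent, with an EC50 near 0.1 µM and an EC90 near 0.5 µM, against about 0.5 and 2.5 µM for 11a. Attributing the effect specifically to dihydroorotate dehydrogenase would take uridine or orotate rescue, but the choice does not depend on that. Compound 14 goes forward into airway cultures.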